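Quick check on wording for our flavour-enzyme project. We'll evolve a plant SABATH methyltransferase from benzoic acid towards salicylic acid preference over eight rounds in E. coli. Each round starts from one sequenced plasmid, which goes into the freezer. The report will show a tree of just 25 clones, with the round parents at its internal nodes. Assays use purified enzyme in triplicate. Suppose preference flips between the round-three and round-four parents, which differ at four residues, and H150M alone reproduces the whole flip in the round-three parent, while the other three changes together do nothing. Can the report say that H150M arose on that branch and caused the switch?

The sentence makes a historical claim and a causal one, and each needs its own support. A tree of only 25 clones would ordinarily invite doubt about the history, because sparse sampling and parallel substitutions can mislead ancestral reconstruction. Here, however, the internal nodes are actual plasmids, sequenced and frozen, and each round passes through just one. Histidine in the round-three parent and methionine in its successor place the change on that branch however few tips are drawn.

Histidine to methionine does require all three codon positions to change, which would be surprising in one round of error-prone PCR, though ordinary with codon-level mutagenesis. That bears on how the variant was generated. The proposed wording claims no mechanism, and the substitution is read directly from the two sequences.

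On causation, the strongest rival is that H150M merely travelled with the responsible mutation, or needed help from its companions. The stated experiments exclude both: it reproduces the entire flip alone, and the other three together do nothing. Dependence on genetic background is no objection either, because the test uses the very parent in which the change appeared. It might behave differently in the original plant enzyme, but the report isn't claiming otherwise.

Could the flip reflect expression or assay scatter? Purification removes differences in cellular abundance and host metabolism, and a difference in the active fraction of a preparation would scale both substrates together. Triplicate measurements, with the reversal seen in both the round-four parent and the separate single mutant, make noise an implausible explanation.

Yes, the report can say so with high confidence, and no further experiment is needed. Write: "H150M arose on the branch between the round-three and round-four parents and caused the switch in preference from benzoic acid to salicylic acid."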